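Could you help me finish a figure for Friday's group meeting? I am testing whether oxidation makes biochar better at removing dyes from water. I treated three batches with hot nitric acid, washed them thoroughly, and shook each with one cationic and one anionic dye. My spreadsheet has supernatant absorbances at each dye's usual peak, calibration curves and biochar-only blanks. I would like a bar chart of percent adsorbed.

Leave the percentages out until you have scanned the liquids. Nitric-treated biochar, however well washed, can release material that apparently binds dissolved dye and pushes its peak about 35 nm redward. That mimics removal, and your blanks correct only for the material's own color.

For every batch, dye and pH, record full spectra of the supernatant, matching blank and dye-only control. Subtract the blank, then compare peak position and shape with the control. Plot percentages only where they agree within replicate scatter. Elsewhere, show the shift and say that this assay cannot quantify adsorption, even at the new peak.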